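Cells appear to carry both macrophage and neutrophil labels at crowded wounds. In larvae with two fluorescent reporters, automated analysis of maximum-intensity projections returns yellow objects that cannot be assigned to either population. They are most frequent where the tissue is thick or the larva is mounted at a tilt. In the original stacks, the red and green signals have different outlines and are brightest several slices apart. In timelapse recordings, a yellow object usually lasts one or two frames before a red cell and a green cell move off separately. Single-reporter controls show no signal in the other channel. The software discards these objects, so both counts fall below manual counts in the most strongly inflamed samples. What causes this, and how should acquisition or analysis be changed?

These are separate cells at different depths, superimposed by the projection. Reanalyzing the existing stacks should recover them.

1. Segment each channel independently in 3D, for example with Fiji's 3D Objects Counter, and remove the rule discarding double positives, which selectively undercounts inflamed wounds.
2. If 3D analysis is impractical, count each channel's projection separately, allowing overlaps. Cells of the same color can still merge, so check crowded wounds in the slices.
3. For future imaging, mount larvae flat on their sides in about 1% low-melting agarose, with a pinhole near 1 Airy unit and steps of about 2 µm.

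Validate against blinded manual counts, including the most inflamed samples, then rerun every group with identical settings.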